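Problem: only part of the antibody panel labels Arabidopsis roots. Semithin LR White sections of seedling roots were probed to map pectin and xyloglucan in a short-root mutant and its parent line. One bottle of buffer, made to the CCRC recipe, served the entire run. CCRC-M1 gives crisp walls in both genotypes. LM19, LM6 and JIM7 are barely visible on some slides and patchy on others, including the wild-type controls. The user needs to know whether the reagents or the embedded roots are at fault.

**Suspect first:** The buffer may be too salty for the rat primaries. CCRC buffer commonly contains 500 mM NaCl, which probably loosens the hold of some LM and JIM antibodies on their glycans. Mouse CCRC-M1 keeps working, so the anti-rat secondary gets the blame. Wild-type controls washed from the same bottle cannot distinguish these explanations.

**Test:**

1. Make 10 mM potassium phosphate, pH 7.2, in two versions, one with 5.84 g/L NaCl (100 mM) and one with 29.2 g/L (500 mM).
2. For each affected antibody, assign replicate adjacent sections to each version. Add tissue known to carry the epitope and a slide without primary to both sets. The latter reveals any extra background at low salt.
3. Block and incubate with primary as normal, preferably in the assigned buffer.
4. Use the assigned buffer for every buffer wash and for diluting the secondary. A high-salt secondary solution would expose the bound primary for the whole incubation, however carefully you washed.
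5. Keep antibody lots, dilutions, incubation times and camera exposure the same.

**Read the outcome:**

- If specific signal returns at 100 mM, salt was limiting. Repeat the earlier LM and JIM labeling.
- If the positive tissue is weak in both sets, investigate the secondary and the primaries.
- If the positive tissue is bright at 100 mM and the roots are not, the roots offer few accessible epitopes. Masking or esterification can cause this even when pectin is plentiful.

**Prevent a recurrence:** Run LM and JIM slides at 100 mM and separate CCRC slides at 500 mM. Use one buffer per antibody across both genotypes and state it in your methods.

**Limits:** The fix reflects bench experience in a single laboratory. Its mechanism is untested, 100 mM has not been optimized, and some antibodies may tolerate high salt. Leave successful PBS or TBS protocols alone.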